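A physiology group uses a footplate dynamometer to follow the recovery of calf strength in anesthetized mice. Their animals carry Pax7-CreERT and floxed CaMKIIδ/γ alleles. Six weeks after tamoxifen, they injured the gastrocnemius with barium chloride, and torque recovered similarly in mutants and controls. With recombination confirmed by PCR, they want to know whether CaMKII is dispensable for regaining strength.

Quiescent satellite cells can retain CaMKII for three months or longer after gene deletion, so torque recorded after a first injury may reflect repair with the kinase still available.

**1. Do the matching recovery curves settle the matter?**

They do not. Residual protein, along with intact genes in existing fibers, makes mutants resemble controls whatever instrument is used. Extending the wait may not remove it.

**2. How should the group redesign the experiment?**

They should injure all groups once after tamoxifen and allow eight weeks for repair, which should dilute the protein and supply knockout nuclei. Next, they should verify depletion by western blot of myoblasts from a parallel cohort. Only then should they record baseline torque, reinjure the same muscle, and use that second recovery as their outcome.

**3. What would remain uncertain?**

Weakness could originate in fibers or stem cells, since both now carry the deletion. The effect on torque is unknown, and persistence rests on preliminary evidence, which they can test by blotting freshly sorted cells before any injury.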